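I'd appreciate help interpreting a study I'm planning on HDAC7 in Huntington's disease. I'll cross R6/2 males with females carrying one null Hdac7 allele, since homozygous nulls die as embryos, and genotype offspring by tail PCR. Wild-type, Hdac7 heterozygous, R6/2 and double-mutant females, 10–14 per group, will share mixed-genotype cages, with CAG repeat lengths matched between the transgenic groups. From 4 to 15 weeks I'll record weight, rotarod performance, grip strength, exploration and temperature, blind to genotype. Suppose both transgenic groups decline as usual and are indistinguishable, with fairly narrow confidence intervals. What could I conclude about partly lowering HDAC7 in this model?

Let's start with what our measurements respond to. Weight, rotarod, grip, exploration and temperature track the animal's overall decline, while tail PCR tells us only that an allele is missing. If HDAC7 had never fallen, we would see exactly these overlapping curves.

So could the remaining copy compensate, as it can for Hdac1? It would have to nearly double its output to erase the reduction. Most heterozygous nulls express less than normal, and Hdac1 is a different class of enzyme whose regulation gives us little reason to expect the same here. We should expect a partial reduction, roughly towards half. Measuring Hdac7 RNA and protein in cortex and striatum from all four groups will let us state its size.

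Could something else hide a benefit? Losing one copy might itself impair performance and cancel an improvement, but our heterozygous group would show that against wild-type. R6/2 is also aggressive, yet we follow the whole decline from four weeks, so a useful delay should separate the curves before the animals bottom out. Matched repeats and shared cages remove the obvious competing differences.

We can therefore take the negative result at face value: losing one Hdac7 copy does not appreciably improve these phenotypes in female R6/2 mice through 15 weeks, and the confidence intervals tell us how large a benefit we have excluded. That argues against modest HDAC7 lowering as a treatment in this model, while leaving deeper depletion and unmeasured outcomes, such as survival, untested.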